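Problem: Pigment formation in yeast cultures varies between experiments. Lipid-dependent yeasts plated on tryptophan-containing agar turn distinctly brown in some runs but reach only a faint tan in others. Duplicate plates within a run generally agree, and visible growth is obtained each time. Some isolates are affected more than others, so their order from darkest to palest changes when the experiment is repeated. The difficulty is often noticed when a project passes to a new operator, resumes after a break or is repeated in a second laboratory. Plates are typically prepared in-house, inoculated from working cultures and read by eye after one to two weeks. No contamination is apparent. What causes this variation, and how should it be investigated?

The likeliest cause is an unstandardised inoculum. Culture age, cell density and nitrogen carried over from rich medium affect isolates differently, which would explain the changing order. Restart from frozen stocks and use washed cells of fixed age and density.

Medium preparation comes next. Keep tryptophan as the sole nitrogen source, add it filter sterilised after autoclaving, and fix the Tween lot, pH, agar depth and plate age. Compare recipes too, since carbon and sulfate supply affect browning in Malassezia furfur, and some capable strains look weak on plain Tween 80 agar at low tryptophan doses. Incubation and scoring also drift, so keep plates dark at 30 to 32 °C and scan them on a fixed day.

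To separate these causes, test one stable and two variable isolates on two medium batches, using both routine and standardised inocula, and see which factor the colour follows. If neither matters, exchange plates and cultures between operators, and check species identity and purity. Retest pale M. furfur on a second base, such as peptone-free modified Dixon with tryptophan. Include a reference strain in every run.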